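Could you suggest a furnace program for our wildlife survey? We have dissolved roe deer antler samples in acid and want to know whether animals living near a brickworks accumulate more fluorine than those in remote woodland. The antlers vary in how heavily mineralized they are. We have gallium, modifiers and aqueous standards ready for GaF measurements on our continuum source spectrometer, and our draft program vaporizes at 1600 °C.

Your signal arises when gallium combines with fluorine in the furnace, which happens efficiently at 1200–1300 °C. Hotter conditions probably free antler calcium to compete for that fluorine, leaving recovery near four fifths at 1600 °C. They also amplify phosphate's false signal. Differences in mineralization could therefore resemble differences in exposure, undetected by aqueous standards.

Run standards and antler solutions from 1000 to 1600 °C, then choose just above the peak-signal temperature, likely 1300 °C. Evidence for heavy calcium loads is sparse, so compare fluoride recovery with and without antler-level calcium and phosphate.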